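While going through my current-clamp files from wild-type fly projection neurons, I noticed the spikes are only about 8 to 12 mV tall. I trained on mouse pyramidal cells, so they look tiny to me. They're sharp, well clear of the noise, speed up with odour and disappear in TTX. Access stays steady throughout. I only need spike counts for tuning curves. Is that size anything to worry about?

No, that size is normal for fly projection neurons recorded at the soma. Unlike a pyramidal cell body, the fly soma is largely passive and sits at the end of a thin neurite, well away from where spikes start, so they arrive heavily attenuated. Sharp events that follow odour and vanish in TTX, with steady access, are fine to count.

For the tuning curves, I would do the following:

1. Detect spikes on the first derivative or a high-pass filtered trace, because the slow odour depolarisation will defeat a fixed voltage threshold.
2. Set the threshold for each cell, with a minimum interval of about 2 ms to prevent double counting.
3. Check the detections by eye on a few of the strongest responses. Spikes often shrink at high rates, and missing them would flatten the peak and make tuning look broader.
4. Count in a fixed window, such as 500 ms from odour arrival, subtract the count from an equal baseline window, and average across trials.

If the smallest spikes slip through, lower the threshold and confirm that it still picks up nothing in your TTX traces.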